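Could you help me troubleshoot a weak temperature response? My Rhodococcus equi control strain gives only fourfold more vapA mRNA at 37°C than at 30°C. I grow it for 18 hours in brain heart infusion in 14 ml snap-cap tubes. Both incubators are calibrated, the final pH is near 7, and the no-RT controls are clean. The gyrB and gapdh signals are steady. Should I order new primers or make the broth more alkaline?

Change the tubes first. Snap-caps are usually polypropylene or polystyrene, and either can switch vapA on at 30°C. A baseline lifted by tens of times would hide most of your response.

1. Raise fresh starters in glass at 30°C and 200 rpm. Keep the broth neutral.
2. Dilute to OD600 0.1 and grow three independent glass cultures at each temperature. Add several of your current tubes at 30°C, matching fill and shaking.
3. Collect at the same growth phase, recheck pH and stabilize the RNA immediately.
4. Subtract each test Cq from the 30°C glass Cq, and raise that gene's measured amplification factor to this power. Divide the vapA result by the geometric mean of the gyrB and gapdh results.

The glass cultures should differ on the order of a hundredfold. If the snap-caps read well above glass at 30°C, you have your explanation. That check matters because the effect is documented by only one laboratory and varies between lots. Keep future references in glass, and record and use only plastic lots that match it within replicate variation.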